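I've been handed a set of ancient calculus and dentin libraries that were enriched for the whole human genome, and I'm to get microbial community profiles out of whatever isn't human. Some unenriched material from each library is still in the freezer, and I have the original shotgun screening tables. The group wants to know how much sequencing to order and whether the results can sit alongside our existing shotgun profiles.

My first instinct is to borrow the screening yields, since the calculus will probably still be over 99% nonhuman. But what I need is reads assigned to OTUs, and capture can depress assignment while leaving the 16S proportion intact. I can't take comfort from longer human fragments either, because the loss happens despite them.

So my working estimate is N × p × r, with N the captured 16S count, p the screening assignment rate, and r the fraction of that rate remaining after capture. I'll pencil in 0.5 for calculus and 0.15 to 0.3 for dentin. That means asking for about double the shotgun depth for calculus and warning everyone that the dentin may never give enough.

How far do I trust those numbers? They have a narrow basis in one single-round RNA-bait method, and ours could behave differently. The frozen material lets me find out. I'll sequence several libraries in both states, keep every processing setting the same, and note the 16S proportion and assignment rate individually. Captured assignment divided by unenriched assignment gives me our r.

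Before the big order, I need duplication figures. Capture can inflate them enormously, and I don't want to pay for copies. If assignment is down, I'll also go through the rejects for host sequence, low complexity, and chimeras. Perhaps the aligner accepts things the OTU picker won't, but that is only a guess, as the cause is unknown.

Then I'll choose a rarefaction depth from the reads actually assigned and compare each library with its unenriched partner at that depth. I expect the calculus phyla to match reasonably well despite the smaller yield. That wouldn't vouch for lower ranks, diversity, or function, so I'll check each of those before merging anything with our existing profiles.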